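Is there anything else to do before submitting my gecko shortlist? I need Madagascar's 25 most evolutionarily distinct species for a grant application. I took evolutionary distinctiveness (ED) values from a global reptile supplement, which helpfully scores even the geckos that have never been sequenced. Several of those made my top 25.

Yes, find out how the unsequenced geckos got their numbers. Averaging relatives' scores generally exaggerates ED, sharing them out understates it, and hybrids can still miss, even where tree-derived values remain reliable. Add missing species within their genera on a dated tree of all geckos, sample many placements, and take median ED before filtering to Madagascar. If that is impractical, mark imputed species, including low scorers, as unresolved until independent evidence settles them. Labs disagree about how consistently these biases appear, so compare your old and new values by method.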